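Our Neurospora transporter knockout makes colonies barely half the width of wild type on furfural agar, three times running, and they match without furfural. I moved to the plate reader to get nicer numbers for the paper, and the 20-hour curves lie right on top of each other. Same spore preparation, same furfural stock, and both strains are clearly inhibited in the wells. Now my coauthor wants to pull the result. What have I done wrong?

Probably nothing, and I wouldn't pull the result. A Neurospora knockout can be clearly sensitive to furfural on agar yet match wild type in microplates. The reason isn't certain, but most likely the two assays measure different things. Colony width reflects sustained extension of mature hyphae, whereas 20 hours of OD probably reflects mostly germination and early biomass, and becomes unreliable once Neurospora forms a mat. A transporter needed at the growing front could halve one without touching the other, even with both strains inhibited.

The next possibility is exposure. Fungi convert furfural to less toxic products, so spores in a small well can clear it after a shared lag, while a colony edge keeps meeting fresh furfural. It also evaporates, and sealed wells run short of oxygen, which changes its metabolism. Finally, if the media differ, especially in sorbose or carbon source, the transporter may only matter in one.

The quickest test is to grow both strains without furfural, then transfer plugs from the growing edges to agar with and without it, using the same base medium as the wells. Mark the fronts every few hours. If the knockout extends more slowly only on furfural, you have a defect in established hyphae, which the reader could easily miss. If the gap vanishes, rerun with spores on both agar recipes to separate a medium effect from delayed establishment.

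To check exposure, repeat the wells with tenfold fewer spores and several doses for 48 hours, and follow furfural loss in spent medium at about 277 nm against an uninoculated control. Separation at low inoculum would point to clearance. If you need a liquid biomass figure, use dry weight from flasks.

For the paper, get your numbers from race tubes or large plates, as millimetres per hour at zero and three furfural doses, such as 15, 30 and 60 mM, in three independent experiments. The top dose can stall even wild-type conidia for a day or two, so record the delay separately and fit the rate once growth begins. Divide the knockout's treated to untreated rate ratio by wild type's, so that values below one mean sensitivity. Add furfural to cooled agar on the day and box the doses separately. Include a complemented strain or cosegregation in a cross, scored on agar, which is what should really reassure your coauthor. Then claim reduced colony extension on furfural, and report the matching liquid curves alongside it.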